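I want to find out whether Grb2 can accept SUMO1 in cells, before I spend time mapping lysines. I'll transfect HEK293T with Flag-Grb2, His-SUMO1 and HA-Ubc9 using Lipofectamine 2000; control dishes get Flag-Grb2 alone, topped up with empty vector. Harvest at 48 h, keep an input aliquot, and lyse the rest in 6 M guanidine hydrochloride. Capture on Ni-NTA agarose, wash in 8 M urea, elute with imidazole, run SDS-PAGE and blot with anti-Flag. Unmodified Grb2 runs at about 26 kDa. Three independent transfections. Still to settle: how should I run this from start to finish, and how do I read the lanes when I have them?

I'm relying on guanidine to inactivate SUMO proteases and break noncovalent complexes, so Flag signal that is both captured on nickel and shifted upward should be Grb2 covalently joined to His-SUMO1.

Could the tag or overexpression create a modification that native Grb2 never undergoes? Flag does contain lysines, but they are not in a classic SUMO consensus, so I doubt they would dominate. Overexpression may well exaggerate the modified share, but I'm only asking whether Grb2 can accept SUMO1. Endogenous modification is a later question.

I also wonder about Grb2 sticking directly to the resin. Some may, but it would run near 26 kDa and appear in the Flag-Grb2-only control, so it would not imitate a shifted conjugate.

I'd go ahead, transfecting one 10 cm dish per condition with equal total DNA. At 48 hours I'd wash in cold PBS, boil about 5% of the cells in SDS buffer as input, and lyse the rest in 6 M guanidine at pH 8 with 10 mM imidazole and no EDTA. After sonicating and clearing, I'd bind to about 50 µl of Ni-NTA for three hours. I'd wash once in lysis buffer, then in 8 M urea at pH 8 and pH 6.3, removing all the guanidine because it precipitates with SDS. I'd elute in 250 mM imidazole, run inputs and eluates on a reducing 12% gel, blot for Flag, and reprobe for SUMO1 to confirm capture.

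The inputs should show comparable Grb2 near 26 to 27 kDa, often with no visible conjugate. A band at roughly 40 to 47 kDa in the His-SUMO1 eluate, absent from the control across the three transfections, means Grb2 accepts SUMO1 and mapping is worthwhile. Higher bands suggest additional SUMO attachments, while bands shared with the control are background. If there is no shifted band despite good expression and a strong captured SUMO smear, I'd conclude that modification is undetectable under these conditions.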